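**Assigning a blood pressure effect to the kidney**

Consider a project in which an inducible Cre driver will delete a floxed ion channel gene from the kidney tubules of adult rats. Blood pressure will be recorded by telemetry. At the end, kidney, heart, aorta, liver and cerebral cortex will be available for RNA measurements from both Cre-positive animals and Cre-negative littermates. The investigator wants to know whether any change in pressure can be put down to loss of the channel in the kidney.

Most investigators would begin with qPCR on the five tissues and call the deletion kidney-specific if only kidney mRNA fell. This measures bulk transcript in those samples well. It says nothing about structures left in the animal, and it can miss loss from rare cells.

There is a precedent in mice. Animals carrying the brown fat driver Ucp1-CreERT2 and the Ai9 reporter can show recombination in a small fraction of choroid plexus cells, a site that even a panel with several brain regions can omit. Whether a floxed target is deleted there is unresolved. For a rat kidney driver, this is a reason to look for extra sites, without predicting where they will be.

A reporter survey is a workable approach, although it costs a cross and has not been shown to outperform qPCR.

1. Breed the exact driver to a broadly expressed rat Cre reporter. Include Cre-negative and uninduced controls.
2. Use the age, housing and induction planned for the telemetry animals.
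3. Examine organs broadly under a fluorescence stereomicroscope, opening the brain to expose small structures such as the choroid plexus.
4. Section positive sites and estimate the fraction of labelled cells. Name every extra site in the description of the driver.

Because blood pressure depends on many organs, next test the channel allele itself.

5. Collect each extra site from several induced Cre-positive and Cre-negative littermates. Remove the kidneys last to avoid carrying over recombined DNA.
6. Dilute recombined DNA into unrecombined DNA, and confirm that genomic PCR detects it below the labelled fraction.
7. Run that PCR on the collected samples.

A negative result is reported as no detectable deletion, together with the reporter signal. It cannot separate reporter background from Cre activity that spares the allele. A Cre-dependent product demonstrates deletion, so report it and ask whether the channel acts there. If it could influence pressure, use an independent driver or local deletion before assigning the effect to the kidney alone.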